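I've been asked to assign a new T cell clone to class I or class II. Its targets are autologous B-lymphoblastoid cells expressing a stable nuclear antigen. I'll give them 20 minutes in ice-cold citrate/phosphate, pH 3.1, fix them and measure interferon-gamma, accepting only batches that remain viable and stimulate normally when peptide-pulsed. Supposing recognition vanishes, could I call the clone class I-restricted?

The obvious worry is that acid simply ruins the targets, but the acceptance criteria exclude that.

What bothers me is that I'd be identifying something by its sensitivity to a treatment. That works only if the alternative withstands the very same treatment, and resistance under one set of conditions needn't carry over to another. Class II's reputation rests on washes of one to three minutes. Mine lasts twenty, so I could file a class II-restricted clone under class I.

In these cells, pH 3.1 for 20 minutes on ice can abolish recognition of both classes, for reasons that aren't established. A vanished response would therefore assign nothing. I'll use separate blocking antibodies against class I, DR, DQ and DP on untreated targets. If the clone proves class II-restricted, the wash has a better use: I can neutralise, reculture and fix successive samples to time its epitope's return directly, avoiding the days of lag that switching on an antigen can introduce.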